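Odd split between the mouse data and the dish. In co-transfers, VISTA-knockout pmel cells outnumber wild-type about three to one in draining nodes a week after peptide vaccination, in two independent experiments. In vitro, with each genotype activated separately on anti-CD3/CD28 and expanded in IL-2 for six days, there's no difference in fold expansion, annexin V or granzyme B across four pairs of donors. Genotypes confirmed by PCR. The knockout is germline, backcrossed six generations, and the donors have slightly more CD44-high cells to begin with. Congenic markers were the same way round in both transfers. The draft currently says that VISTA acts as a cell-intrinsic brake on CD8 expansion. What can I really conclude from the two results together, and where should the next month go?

You can conclude that cells from the knockout donors accumulate better in draining nodes after vaccination, with no detectable advantage under your culture conditions. Co-transfer supports a difference carried by the donor cells, but doesn't yet attribute it to VISTA acting during the response, or to proliferation over survival or trafficking.

The results are compatible. Strong anti-CD3/CD28 plus IL-2 can override a modest brake, and separate cultures lack competition and the node's ligands. Mouse CD8s can also lose surface VISTA within a day of splitting to ordinary densities, so your wild-type cultures may have had little. The main alternatives in vivo are the CD44-high head start and donor background, since six backcrosses leave passenger DNA, especially around Vsir. Congenic effects, including rejection of the wild-type cells, also remain open.

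I'd spend the month as follows:

1. Repeat the co-transfer with sorted naive CD44-low, CD62L-high cells, using sex-matched littermate donors if available and about five recipients per group. Verify the 1:1 input and normalise to it. Swap congenic markers if you have the mice. Otherwise, run wild-type against wild-type with the same marker pairing and start breeding.

2. Build in unvaccinated recipients and harvests around days 3 and 7. Count cells in draining nodes, other nodes and spleen, with CellTrace Violet early and EdU and active caspase-3 later. Skewing without vaccination suggests engraftment, homeostasis or rejection, while skewing confined to draining nodes suggests retention.

3. Delete Vsir in naive wild-type pmel cells with Cas9 RNPs, using two guides and a control guide. Rest them in IL-7, confirm protein loss against control-guide cells that still stain, and co-transfer. This is your strongest test because it bypasses development and background.

4. If hands allow, mix naive cells of both genotypes with antigen-presenting cells, titrated gp100 peptide and little IL-2. Keep them at roughly 3 million/mL or more. That threshold may vary, so check that the wild-type cells retain VISTA, both here and under your original conditions, before interpreting a negative result.

If the advantage survives sorting, marker controls and acute deletion, your intrinsic claim is well supported. If sorting removes it, the starting population is the likely explanation. For now, I'd write, "VISTA-deficient pmel cells showed a competitive accumulation advantage in draining nodes after peptide vaccination."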